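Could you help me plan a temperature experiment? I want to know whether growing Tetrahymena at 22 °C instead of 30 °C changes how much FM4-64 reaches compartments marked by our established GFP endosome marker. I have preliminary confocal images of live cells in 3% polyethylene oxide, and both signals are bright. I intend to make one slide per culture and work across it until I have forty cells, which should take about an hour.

The longer Tetrahymena stay under a coverslip, particularly in polyethylene oxide, the more of them show apparent multivesicular phagosomes loaded with FM4-64. An hour on one slide could confound temperature with mounting effects. If unmarked bodies held a third of the dye, your score would fall by a third. That is arithmetic, as the actual bias hasn't been quantified.

First, follow a trial mount from each culture. Look for phagosome-sized red structures enclosing vesicles, as distinct from ordinary food vacuoles or posterior endosome clumps. Choose one rejection rule and a slide age limit that suits both cultures.

Then gather your cells from several fresh mounts, matching time after labeling. Above all, turn off the GFP display, focus through each candidate, and record only those with few or none of these structures. Note each rejection and its time.

Threshold the channels separately and divide red intensity in the shared area by red intensity in the whole red mask. Check scores and rejections against slide age, and report rejection rates for both temperatures, since a difference could itself be biological.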